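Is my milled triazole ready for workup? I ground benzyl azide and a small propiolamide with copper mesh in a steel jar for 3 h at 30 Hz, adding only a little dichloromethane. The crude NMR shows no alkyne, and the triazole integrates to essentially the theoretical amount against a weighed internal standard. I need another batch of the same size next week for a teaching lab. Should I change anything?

Go ahead with the workup and keep your recipe. Mesh can give misleadingly poor yields when sluggish, bulky partners are milled briefly without a reductant, leaving plenty of alkyne behind. That is when one equivalent of sodium ascorbate and 6–8 h of milling are worth trying, even though the copper is metallic. Your alkyne is gone and the standard accounts for it as product, so neither change has anything left to improve. Rinse out with dichloromethane, wash and purify as usual, then check next week's batch by the same NMR assay.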